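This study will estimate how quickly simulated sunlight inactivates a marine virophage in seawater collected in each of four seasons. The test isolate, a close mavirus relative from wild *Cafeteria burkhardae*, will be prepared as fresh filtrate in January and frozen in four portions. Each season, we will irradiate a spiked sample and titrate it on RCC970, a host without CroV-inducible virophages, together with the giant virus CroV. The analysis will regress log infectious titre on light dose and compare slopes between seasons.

The slopes require an infectious starting population, which frozen portions cannot provide. Freezing and thawing completely inactivates these particles, possibly through structural injury. Using a new wild-host lysate each season would confound water quality with changes in the virophage mixture.

We will therefore archive the isolate within cells. In January, RCC970 will receive fresh, twice-filtered (0.22 µm) virophage and no CroV. Following a week of passaging for integration, we will select cultures containing 0.1–0.3 copies per host genome, plate 0.3 cells per well, and cryopreserve clones that test positive for virophage polymerase B.

Each seasonal spike will originate from one clone, revived and infected with CroV at a multiplicity of 0.01–0.1. Lysate filtered after at least 90% mortality will undergo one amplification in unmodified host with CroV. We will store the filtered product at 4 °C and use it within two weeks.

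Live propagation will continue until replicate recoveries from frozen cells show the correct sequence and CroV-dependent multiplication, with CroV-infected unmodified host remaining negative. Slopes will be fitted only for runs whose unirradiated spike is infectious.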